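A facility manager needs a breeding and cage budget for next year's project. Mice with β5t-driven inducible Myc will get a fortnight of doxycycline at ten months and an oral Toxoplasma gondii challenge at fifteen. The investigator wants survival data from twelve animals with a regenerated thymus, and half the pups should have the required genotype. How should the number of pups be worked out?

Work backward through the ways a pup can fail to qualify. Of N pups, a fraction g have the genotype, a fraction s of those reach challenge age, and a fraction r of those regrow the thymus. The yield is N × g × s × r, so N = 12/(g × s × r).

It is tempting to set r to one, but on this schedule it is about a third. The other transgenics retain aged-size thymi despite similar reporter labeling, and counting them as regenerated dilutes the survival benefit. Twelve responders therefore require at least 36 induced transgenics, or 72 pups, before allowing for losses.

Responders must also be identified before challenge, because infection shrinks the thymus within days. Fund an uninfected pilot to measure r and calibrate ultrasound volume against cell counts, taking enlarged to mean over 1.5 times the aged-control mean count.

Budget for at least 72/s pups, the pilot, prechallenge scans and young controls, with enlarged transgenics, unenlarged transgenics, treated littermates and young mice as four separate groups.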